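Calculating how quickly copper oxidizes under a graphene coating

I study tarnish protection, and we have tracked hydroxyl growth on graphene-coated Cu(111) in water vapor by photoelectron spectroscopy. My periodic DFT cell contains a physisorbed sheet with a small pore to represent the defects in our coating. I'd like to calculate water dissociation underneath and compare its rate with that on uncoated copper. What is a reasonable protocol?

Best answer: Do it under two assumptions about the coating, because you don't know how it lines up with the copper during reaction. Ordinary relaxation lets the entire sheet chase each intermediate, while pinning forbids motion that may be real. Avoid freezing it outright, since it must be able to lift over water.

Starting from one optimized cell, prepare a version with all graphene coordinates free and another with only their heights free, keeping x and y unchanged. Relax the adsorbates and upper copper layers in both. Find nudged elastic band paths for water entering the pore, dissociating and for any gaseous product leaving. Never combine energies across versions. Add uncoated copper as your reference.

Use k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors, to simulate hydroxyl growth for each version. Claim only the protection that both support, and give a range where they differ.

Alignment under a loose film can be worth over half an electronvolt for some steps and almost nothing for others. Evidence for its size in your coating is thin, and comparing the two growth curves is how you check.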